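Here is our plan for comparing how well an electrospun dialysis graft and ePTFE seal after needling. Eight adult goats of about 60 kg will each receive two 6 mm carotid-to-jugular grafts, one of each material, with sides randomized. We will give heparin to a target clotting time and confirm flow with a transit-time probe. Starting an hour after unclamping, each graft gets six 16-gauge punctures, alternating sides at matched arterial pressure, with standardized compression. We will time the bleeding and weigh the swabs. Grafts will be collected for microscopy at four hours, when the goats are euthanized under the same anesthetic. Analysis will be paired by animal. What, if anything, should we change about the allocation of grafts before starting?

Each goat carries both materials, so the largest influences on bleeding, including platelet function, response to heparin and general circulatory state, are shared within each comparison. With only eight animals, that is a substantial advantage. What matters is whether putting both grafts in one neck creates a bias large enough to outweigh it.

Two shunts will raise cardiac demand and may lower arterial pressure, and each could influence flow through the other. However, both are open during testing, you confirm flow, and you puncture at matched pressure. Diverting blood from both carotids would deserve more thought in a survival experiment, but neurological recovery and long-term cardiac loading do not arise in four hours under terminal anesthesia.

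Left and right may differ in anatomy or surgical access, which your randomization addresses. Chance could give an uneven split of sides, but I see little reason for side to have much effect on how a needle hole seals in a 6 mm graft. Heparin will wear off and the graft walls will accumulate fibrin as the session proceeds, yet the hour's wait and alternating punctures should spread those changes similarly across both materials.

One graft could also affect the other through the blood. That would matter if the electrospun material released an anticoagulant, but you describe nothing of the kind. Sealing should depend mainly on local wall recoil and plug formation, and any modest depletion of platelets would reach both sides. Giving each goat a single material would remove this remote concern while bringing all the variation between animals back into the comparison.

Finally, six punctures in one graft are repeated measurements, so your sample size is eight pairs. Your analysis by animal already respects that, and the repeats make each graft's estimate steadier.

I would change nothing about the allocation and proceed with one graft of each material per goat, with sides randomized. I am confident that this is a fair design for comparing sealing in the first hours after implantation, though less sure that eight pairs would resolve a small difference.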